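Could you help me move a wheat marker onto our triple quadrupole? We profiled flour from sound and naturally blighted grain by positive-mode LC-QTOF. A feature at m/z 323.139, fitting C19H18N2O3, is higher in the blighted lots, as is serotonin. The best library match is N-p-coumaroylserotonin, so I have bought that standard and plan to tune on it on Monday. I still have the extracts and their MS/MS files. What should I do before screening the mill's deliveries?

Open the flour's own MS/MS spectrum before you tune. An oxygen can sit on either side of the amide bond without changing the precursor, so a method tuned on your standard could miss the marker. Beer from Fusarium-infected malt can contain just such an isomer, which rises with serotonin and has a similar spectrum, yet carries cinnamoyl. That evidence is narrow, and your wheat may contain the real compound.

1. Find the acyl ion and subtract it from 323.139. Coumaroyl at 147.044 leaves 176.095, fitting serotonin. Cinnamoyl at 131.049 leaves 192.090, putting the extra oxygen on the amine. Caffeoyl at 163.039 leaves 160.100, fitting tryptamine.
2. Spike your standard into an extract. A separate peak with a different acyl ion excludes coumaroylserotonin.
3. Build the transition on the ion you found. For cinnamoyl, use 323.1 → 131.05, test 103.05 and 77.04 as qualifiers, and optimize collision energies on blighted-flour extract. Keep 323.1 → 147.04 during development.
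4. Confirm that the signal coelutes with the original feature and exceeds that in sound flour.

Without a matching standard, report a putative identity and relative responses.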